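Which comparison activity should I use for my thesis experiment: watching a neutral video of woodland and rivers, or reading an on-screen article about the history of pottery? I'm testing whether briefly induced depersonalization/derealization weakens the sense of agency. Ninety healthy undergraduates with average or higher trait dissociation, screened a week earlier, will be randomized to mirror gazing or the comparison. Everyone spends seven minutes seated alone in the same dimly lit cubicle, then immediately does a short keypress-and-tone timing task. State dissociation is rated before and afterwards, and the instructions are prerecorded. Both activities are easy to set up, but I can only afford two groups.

Your comparison needs to leave dissociation near baseline without changing agency by some other route. The cubicle, duration and recorded instructions are shared, so they cannot differ systematically between groups, and screening a week earlier is unlikely to prime anyone.

What else does a woodland video do, though? It asks someone to sit still, alone in dim light, gazing passively at slow, repetitive scenery for seven minutes. That reproduces much of the mirror procedure. In students selected for average or higher trait dissociation, it could encourage absorption and feelings of unreality. Emotionally neutral content does not guarantee an unchanged dissociative state. If both groups drift, your contrast shrinks, and a null agency result becomes hard to interpret. The ratings would reveal that only after you had spent your sample.

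Could reading do the same? People can become absorbed in text, but a factual pottery article keeps the eyes moving and the mind on ordinary external information. It seems less likely to induce detachment. It does demand more mental effort than the mirror, although seven minutes of easy prose should hardly tire undergraduates.

How would they move through the article? Scrolling or pressing a key to turn pages gives repeated experience of an action producing an immediate effect, just before you measure the perceived timing of actions and effects. That could shift the comparison group's judgments independently of dissociation. It is only a risk, but an easy one to remove.

The screen is also a lamp. A white page would brighten the cubicle and could increase alertness relative to mirror gazing, undoing some of your matching. The article is at least silent, whereas river sounds would add an auditory difference immediately before a tone task.

Use the pottery article. Have its pages advance automatically at a comfortable reading pace, so that neither group touches a control during the seven minutes, and display it as soft light text on a dark background to keep the cubicle dim.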